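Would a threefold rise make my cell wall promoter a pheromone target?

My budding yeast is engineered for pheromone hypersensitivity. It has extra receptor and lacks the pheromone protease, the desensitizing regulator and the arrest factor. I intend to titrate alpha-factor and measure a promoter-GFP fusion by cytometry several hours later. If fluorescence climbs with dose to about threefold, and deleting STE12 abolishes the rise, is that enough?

No. In such strains, even constitutive promoters yield up to three or four times more reporter per cell after alpha-factor, most likely through changes in cell size and shape. That boost also follows dose and needs Ste12, so it passes both your tests.

Run a matched constitutive reporter at every dose and subtract treatment-matched autofluorescence. If it brightens, try dividing each cell's fluorescence by its side scatter before taking treated over untreated, and see whether the control returns to about one. Call your promoter a target only if it outpaces the control and reporter mRNA agrees.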